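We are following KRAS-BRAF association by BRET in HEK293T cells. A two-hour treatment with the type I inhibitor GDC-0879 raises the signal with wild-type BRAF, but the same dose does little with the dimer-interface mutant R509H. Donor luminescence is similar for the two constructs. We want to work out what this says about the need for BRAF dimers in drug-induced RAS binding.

The induced signal is roughly occupancy times the response of drug-bound BRAF. Ignoring ATP competition, occupancy at free dose D is D/(D + Ki). R509H weakens type I binding roughly fivefold, so a dose filling half of wild type fills about one-sixth of the mutant. The signal could therefore fall even if dimers were irrelevant.

To separate the factors, measure each compound's Ki on both purified proteins by tracer displacement: Ki = IC50/(1 + [tracer]/Kd), with each protein's own tracer Kd. Extend dosing where binding weakens. Infer dependence only with binding preserved and dimers demonstrably eliminated.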